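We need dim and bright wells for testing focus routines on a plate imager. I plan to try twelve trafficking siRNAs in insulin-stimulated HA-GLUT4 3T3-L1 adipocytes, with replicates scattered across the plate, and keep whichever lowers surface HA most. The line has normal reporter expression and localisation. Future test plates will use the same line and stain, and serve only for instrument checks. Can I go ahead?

Best answer: Edge effects would be the standard worry, but your scattered replicates handle them.

Knockdowns read through a tagged substitute can mislead when the result is transferred to the native protein. With GLUT4, an apparently normal reporter can miss much of the endogenous response, for no established reason, so biological negatives need retesting in parental cells.

Your line may well do that, but you are transferring nothing. The HA signal is itself what you want to dim. An siRNA that affects only native GLUT4 is useless for your plates, and rejecting it is correct.

Run it as planned. Divide each siRNA's surface HA signal by the non-targeting signal, keep the one with the largest reproducible drop, and use non-targeting wells as the bright standard.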